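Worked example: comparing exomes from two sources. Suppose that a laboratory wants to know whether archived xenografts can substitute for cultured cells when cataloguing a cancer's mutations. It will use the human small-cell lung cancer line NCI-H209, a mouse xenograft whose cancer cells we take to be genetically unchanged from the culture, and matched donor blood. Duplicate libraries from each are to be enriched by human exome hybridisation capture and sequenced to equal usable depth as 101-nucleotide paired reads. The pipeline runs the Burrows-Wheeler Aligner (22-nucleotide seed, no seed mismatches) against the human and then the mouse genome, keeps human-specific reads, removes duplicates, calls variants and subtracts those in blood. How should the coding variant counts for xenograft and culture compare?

If this comparison went wrong while duplicates agreed and coverage looked good, I would first suspect mouse stroma. Human baits capture conserved mouse exons, and any such reads placed on human genes present species differences as mutations. Both xenograft libraries would reproduce them, and subtracting human blood would not remove them. With true somatic coding variants probably numbering roughly in the hundreds, even a hundred false sites would matter.

However, consider what a mouse read must do to survive. It must match the human seed exactly, have few enough differences elsewhere to align, and then fail to align to its own genome. Mouse and human coding sequences average roughly 85% identity, so most fail the human step. The conserved ones that pass should match mouse even better and be discarded. A sequencing error or host strain polymorphism in the seed could block the mouse alignment, but would usually block the human one too. The exceptions, including gaps in the mouse reference, must then supply enough independent reads to support a call against a human majority favoured by capture. I would expect a few such sites, too few to transform the count.

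The opposite risk is that discarding reads which align to both genomes removes real human mutations in highly conserved exons. That will cost some sensitivity, but culture and xenograft pass through the same filter and have equal usable depth, so they should lose essentially the same sites.

You should therefore expect similar coding variant counts, with most calls shared and small discordant sets, mainly near the calling thresholds. This relies on human-specific meaning that reads which also align to mouse are removed. Checking whether xenograft-only calls have low allele fractions and match the mouse base will identify most residual contamination. Under your assumption of unchanged cancer cells, the xenograft should be a reasonable substitute.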